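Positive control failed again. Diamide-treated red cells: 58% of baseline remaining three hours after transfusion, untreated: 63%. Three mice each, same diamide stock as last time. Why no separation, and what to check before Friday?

If these are human cells in NSG mice, you may simply be reading too early. Your 63% for untreated is reasonable, and diamide-treated cells may not separate until about four hours. I'd also suspect the diamide stock, since both failures share it. If these are mouse cells in mice, 63% for untreated is wrong, as fresh cells should stay around 90% or above.

- The treatment may be too weak. Dissolve fresh diamide that day, ideally from a new bottle. Try 0.5, 2 and 5 mM at 5 to 10% hematocrit for one to two hours at 37°C. Use washed cells in glucose-free PBS, since glucose lets them regenerate glutathione.
- Your baseline may be too late. Damaged cells, and even healthy human ones, can disappear within minutes, leaving you normalizing to survivors. Check the raw baseline percentages today: at matched doses, lower values in the diamide group would suggest it worked.
- Background clearance may be too high. Use fresher cells, gentler washes and less label. Leukoreduce human blood too, or red cells sequestered early may return and obscure clearance.

Before Friday, compare old stock, fresh stock and untreated cells using a DTNB glutathione assay or ektacytometry. If only fresh stock works, you have your answer.

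Then inject treated and untreated cells together with different labels, and compare their ratio with the injected mix at 2, 15, 60 and 180 minutes, adding 4 and 8 hours for human cells. Include cells heated at 49 to 50°C for 20 minutes as a backup positive control.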